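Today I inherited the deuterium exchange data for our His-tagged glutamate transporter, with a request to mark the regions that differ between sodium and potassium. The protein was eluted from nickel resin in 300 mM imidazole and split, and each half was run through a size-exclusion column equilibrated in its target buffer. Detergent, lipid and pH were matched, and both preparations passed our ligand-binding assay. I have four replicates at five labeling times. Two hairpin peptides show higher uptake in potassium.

Data like these arise as backbone amides trade hydrogen for deuterium, faster where hydrogen bonds open more often. A difference between samples can reflect anything in the buffers that acts differently on the two states.

That would concern me if the nickel eluate had simply been diluted into each salt, because leftover imidazole can affect one state alone and survive the subtraction. Here, though, each half went through size exclusion into its own buffer. That removed the imidazole along with the elution salt, so there is no carryover to control for and no reason to run add-back samples.

I will do the ordinary comparison. For each peptide and time, I will subtract mean uptake in sodium from mean uptake in potassium. The standard error is √(s₁²/4 + s₂²/4), using the two replicate standard deviations. I will mark differences that clear our significance threshold, looking for agreement at consecutive times and in overlapping peptides. If the hairpin peptides pass, I will report their increased exchange as an effect of replacing sodium with potassium.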